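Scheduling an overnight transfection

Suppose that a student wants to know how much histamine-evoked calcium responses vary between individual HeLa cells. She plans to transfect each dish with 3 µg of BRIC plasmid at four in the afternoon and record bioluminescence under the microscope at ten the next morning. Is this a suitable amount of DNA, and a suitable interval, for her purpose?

The interval is 18 hours, and whether it is suitable depends on which indicator the plasmid encodes. HeLa cells given 3 µg of Orange CaMBI 110 plasmid already contain fluorescent puncta at about that time. Cells with those puncta emit little light with furimazine and do not respond to stimulation, so a survey of variation could mistake a failure of the measurement for a difference between cells.

The student's plasmid, however, encodes BRIC. At the same amount of DNA and the same interval, BRIC shows no puncta in HeLa cells. Its responses are also larger than those of Orange CaMBI 110, even when the latter's punctate cells are left out. She therefore has no reason to reduce the DNA, move the session or add a step for rejecting punctate cells.

The ordinary procedure applies. She should transfect in the afternoon, add the substrate diphenylterazine at 40 µM the next morning, record a baseline and apply histamine. She can then divide each cell's background-subtracted peak by its background-subtracted baseline and compare the cells as planned.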